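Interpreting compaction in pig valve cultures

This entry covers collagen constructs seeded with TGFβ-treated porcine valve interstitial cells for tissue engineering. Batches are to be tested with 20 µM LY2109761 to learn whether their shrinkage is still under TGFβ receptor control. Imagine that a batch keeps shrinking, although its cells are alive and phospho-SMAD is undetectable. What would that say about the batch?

1. Withhold the label "receptor independent." In preactivated human dermal fibroblast clusters, 2 µM suppresses remodeling, but 20 µM alone triggers it through MEK–ERK in living, SMAD-silent cells. Valve cells need checking for this.

2. Measure 72-hour shrinkage at 20, 6.7, 2.2 and 0.74 µM, given 90 minutes before TGFβ, because one dose cannot reveal a rebound.

3. Include constructs without TGFβ, matching DMSO at up to 0.2%, since shrinkage beyond vehicle there exposes drug stimulation.

4. Judge the batch at a suppressive dose. If none appears, confirm SMAD blockade and extend the series.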